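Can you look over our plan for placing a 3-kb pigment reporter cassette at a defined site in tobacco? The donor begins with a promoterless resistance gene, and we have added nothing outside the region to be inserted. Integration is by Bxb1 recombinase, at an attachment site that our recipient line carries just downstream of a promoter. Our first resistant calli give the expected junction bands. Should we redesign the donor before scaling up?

Scale up with your present donor. A basic donor is risky when a large insertion depends on homology-directed repair of a Cas9 break. In that case, you would try U6 facing inward from each end in turn, because only one placement may help. Here, Bxb1 binds the attachment sites and exchanges the strands itself, so there are no homology arms that need opening for pairing.

Select and regenerate as usual. Then sequence both junctions, confirm that the cassette is intact, screen for extra random copies, and check inheritance.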